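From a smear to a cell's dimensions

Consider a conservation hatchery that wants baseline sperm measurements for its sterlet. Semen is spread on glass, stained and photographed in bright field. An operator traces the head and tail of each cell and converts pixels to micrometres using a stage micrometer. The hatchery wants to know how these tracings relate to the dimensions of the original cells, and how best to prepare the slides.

Ordinarily one prolongs Diff-Quik until tails appear, but staining can alter size:

Measured head = true head + swelling.

Measured tail = true tail − unseen portion.

Averaging removes neither error. In Russian sturgeon, short dips hide tails, while longer dips swell even fixed heads, and eosin behaves similarly. Reducing both errors therefore requires another stain.

Spermac achieves this in that species. Fix for 5 minutes, dry for 15 at 37 °C, then apply A, B and C for 1 minute each, rinsing after each. For sterlet, first verify head dimensions against unstained cells.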